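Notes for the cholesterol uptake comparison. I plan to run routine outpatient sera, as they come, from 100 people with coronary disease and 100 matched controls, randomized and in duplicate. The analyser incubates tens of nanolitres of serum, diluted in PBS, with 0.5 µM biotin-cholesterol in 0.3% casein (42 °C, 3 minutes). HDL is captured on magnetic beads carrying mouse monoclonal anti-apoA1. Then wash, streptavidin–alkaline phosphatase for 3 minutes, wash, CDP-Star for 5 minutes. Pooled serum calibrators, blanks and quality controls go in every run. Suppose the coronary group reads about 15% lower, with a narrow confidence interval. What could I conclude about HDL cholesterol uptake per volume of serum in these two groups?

The light comes from alkaline phosphatase held on washed beads, and therefore reports accessible biotin-cholesterol on captured apoA1 particles. If uptake were really equal in the two groups, a 15% deficit would require something that suppresses this signal systematically in the coronary sera.

Bilirubin, haemoglobin and turbidity can absorb or scatter light, but they would have to be present at the reading. Tens of nanolitres in a reaction of tens of microlitres or more is roughly a thousandfold dilution, and two washes follow before substrate is added. Optical interference should be negligible.

Fatty sera could act earlier by sequestering probe, and coronary patients may have higher triglycerides. However, 0.3% casein is 3 mg/mL, whereas the diluted serum supplies lipid on the rough order of 0.01 mg/mL. Casein provides a large, constant carrier background, and only the difference in lipid between groups could cause bias. That difference would have to remove about a seventh of the available probe across the whole coronary group, which is unlikely in ordinary outpatients, although an occasional grossly lipaemic specimen might be affected.

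Rheumatoid factor or anti-mouse antibodies could bind the capture antibody. They are equally diluted, however, and there is no second antibody for them to bridge, since detection uses streptavidin. Blocking capture is conceivable in rare high-titre sera, but even complete signal loss would have to occur in about fifteen more patients than controls to explain the result. Without a real difference, the expected picture is overlapping distributions with perhaps a few outliers.

The supported conclusion is that HDL in the coronary group takes up about 15% less labelled cholesterol per volume of serum under these assay conditions. That could reflect less HDL, lower uptake per particle or both, and apoA1 measurements would help separate these. The per-volume finding stands either way, as an association with coronary disease that does not establish causation.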